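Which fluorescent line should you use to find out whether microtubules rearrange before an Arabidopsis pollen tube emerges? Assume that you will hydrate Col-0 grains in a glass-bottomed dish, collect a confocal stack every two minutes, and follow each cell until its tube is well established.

Choose LAT52::mCherry-MBD, which carries the MAP4 microtubule-binding domain. A moderately fluorescent line shows microtubules in hydrated grains and in tubes. Tagged tubulins remain mostly diffuse in grains, even pollen isoforms under native promoters in their own mutants, and mCherry-EB1 fusions miss both stages.

Results vary between labs, so test your pollen at both stages. Filaments should vanish after 15 minutes in 1.5 μM oryzalin and remain in DMSO. Unless a marker you already own passes at both, record the series with MBD.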